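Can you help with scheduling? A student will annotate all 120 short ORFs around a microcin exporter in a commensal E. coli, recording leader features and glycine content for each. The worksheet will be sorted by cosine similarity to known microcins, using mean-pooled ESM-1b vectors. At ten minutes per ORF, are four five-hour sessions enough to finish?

An angle-based ranking can put a true relative behind unrelated entries, possibly because it ignores vector length. That does harm when a cutoff decides what gets examined. In whole-genome microcin searches, cosine can exclude a real member from every shortlist. Experience differs among labs, so such searches call for a known-member check, starting with Manhattan distance on raw vectors.

Your student, however, reads every row. A microcin may well sit low on the sheet, but it gets the same ten minutes there, and reordering cannot change the total. Keep the cosine sort. The 120 ORFs take twenty hours, so book the four sessions at thirty ORFs each.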